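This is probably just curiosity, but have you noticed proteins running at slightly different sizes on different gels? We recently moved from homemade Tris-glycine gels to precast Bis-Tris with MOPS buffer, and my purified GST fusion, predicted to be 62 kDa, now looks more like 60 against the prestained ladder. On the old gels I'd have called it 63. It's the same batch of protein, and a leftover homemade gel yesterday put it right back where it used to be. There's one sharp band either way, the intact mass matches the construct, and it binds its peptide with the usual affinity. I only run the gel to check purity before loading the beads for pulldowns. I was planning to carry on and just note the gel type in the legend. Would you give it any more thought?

No, I'd carry on and note the gel type, as you planned. Shifts of a few kDa between Tris-glycine and Bis-Tris gels are normal. The different pH and buffer ions change how proteins migrate, and prestained markers are particularly affected because of their attached dyes. Your homemade gel has already shown that the shift follows the gel system, and the intact mass settles the size.

It's worth looking at the ladder manufacturer's chart, since many list different apparent weights for Bis-Tris with MOPS. Use those values when labelling the figure, and they may account for most of the difference.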